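Iron can hide a manganese-starvation phenotype

A mutant that copes poorly with manganese scarcity can grow like wild type in manganese-free medium if that medium contains iron. The Staphylococcus aureus ΔrsaC mutant grows worse than wild type when manganese, iron and zinc are all left out. Adding 1 µM manganese reverses the defect, but so does 1 µM iron, with no manganese added. Keep iron in the medium and you would wrongly conclude that the gene is unnecessary when manganese is scarce.

The experiment at risk is the usual dropout design, in which you strip the metals from a medium, restore everything except manganese, and compare strains. Be alert whenever a "minus manganese" recipe includes an iron salt or an iron-containing trace mix, especially if a mutant you expected to struggle grows normally.

A possible explanation is that iron stands in for manganese in enzymes that can use either metal. Alternatively, the defect may need both shortages at once, with iron relieving its own.

Leave iron out along with manganese and zinc, then add each back separately at 1 µM. Compare mutant and wild type in the unsupplemented base and in each add-back. This reveals the defect that iron hides. Do not discard a manganese candidate because iron also rescues it.

One workable base is RPMI with 1% casamino acids, treated with Chelex and then supplemented with 1 mM MgCl₂ and 100 µM CaCl₂. Preculture overnight in this base and dilute 1:100 into the assay.

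Because the base lacks several metals, a defect there does not by itself establish manganese specificity. A workable approach is to combine independent tests under restriction by the metal-binding protein calprotectin. Ask whether deleting the manganese importers worsens the defect, judged against the importer-deficient parent. Use defined medium for this growth test, since the defect can vanish in rich broth. Support the result by looking for a stronger signal from a manganese-starvation reporter. A real candidate can still have normal cellular manganese levels.

This masking by iron is established for one gene in one species and medium. Other mutants, organisms and media could be affected too, so check yours before trusting a negative result. Grow wild type and a known or suspected manganese-sensitive mutant in your base alone, with 1 µM manganese, with 1 µM iron, and with your usual mix of every metal except manganese. Look for a defect that manganese rescues and that also shrinks with iron or the usual mix.

If you see that pattern, run the experiment without iron. If the defect persists in your usual mix, keep that medium for that mutant, but include an iron-free condition before ruling out any others.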